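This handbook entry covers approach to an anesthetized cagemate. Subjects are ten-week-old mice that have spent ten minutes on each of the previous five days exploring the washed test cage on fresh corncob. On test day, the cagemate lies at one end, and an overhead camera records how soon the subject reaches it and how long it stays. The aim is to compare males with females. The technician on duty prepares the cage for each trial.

1. Confirm age and handling history. Pups around 13 days old may freeze on an unfamiliar, clean floor unless soiled home bedding is mixed in. These subjects are adults already accustomed to this floor, so that concern does not apply.
2. Lay clean corncob alone, because it matches their earlier sessions and limits competing odors.
3. Keep the cagemate warm and consistently positioned, to protect it and keep distances comparable.
4. After recording, discard the bedding, then wash and dry the cage, so that the next subject has no scent trail to follow.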